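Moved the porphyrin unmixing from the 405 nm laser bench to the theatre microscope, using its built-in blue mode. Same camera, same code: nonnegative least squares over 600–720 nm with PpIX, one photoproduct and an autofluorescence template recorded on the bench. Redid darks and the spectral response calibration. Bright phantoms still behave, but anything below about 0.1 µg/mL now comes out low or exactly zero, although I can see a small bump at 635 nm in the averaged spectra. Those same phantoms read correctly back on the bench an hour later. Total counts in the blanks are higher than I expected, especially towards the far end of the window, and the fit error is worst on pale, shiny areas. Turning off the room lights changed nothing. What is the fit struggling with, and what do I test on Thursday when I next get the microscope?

My best bet is that far-red lamp light is leaking through the microscope's excitation filter and reflecting off the sample, which would explain the rising blanks and poor fits on pale, shiny areas. Leakage can outweigh autofluorescence and survives dark and response corrections. Your bench template can't rise to follow it, so the fit probably inflates the autofluorescence or photoproduct term, overshoots around 635 nm and pushes PpIX to zero. Bright phantoms swamp the error.

Less likely, reflected blue light is making a collection filter glow or scattering inside the camera. The broader excitation may also change your autofluorescence shape, though that wouldn't favour shiny areas.

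Before Thursday, plot the blank residuals and refit with PpIX allowed to go negative. Consistently negative blanks would confirm a background mismatch. Then replace the template with a straight line, b₀ + b₁(λ − 660)/60, keeping PpIX and photoproduct nonnegative. Let both line coefficients take either sign, since the background can rise in one pixel and fall in the next. Add known PpIX signals to your blanks and compare how well each model recovers them.

On Thursday, start by imaging a nonfluorescent reflector, such as clean PTFE or bare metal, in blue mode. Avoid paper, which fluoresces. Then put a shortpass filter of about 450 nm, blocking to OD 4 or better through the near infrared, in the illumination path only. If the red signal collapses far more than the excitation does, it is leakage. If it persists, put a low-fluorescence 500 nm longpass ahead of the collection optics. A drop then points to blue light inside the detection path. If the reflector was dark all along, the template is the likely culprit, so record a new one there.

Keep whichever filter works if you can modify the microscope, since it removes the shot noise too. Either way, run a blank and 0.01, 0.02, 0.05, 0.1 and 1 µg/mL phantoms at fixed distance, zoom and lamp power. Tilt them to reduce glare, and include some with blood, which reshapes the reflected background. Add curvature or the reflector spectrum only if the line leaves structured residuals. Judge detection by whether each pixel's PpIX exceeds its confidence half-width from the fit, since blood shifts the detection limit.

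If the fit stays unstable, use only about 615 to 660 nm with PpIX and the line, checking for photoproduct bias on a bleached phantom.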